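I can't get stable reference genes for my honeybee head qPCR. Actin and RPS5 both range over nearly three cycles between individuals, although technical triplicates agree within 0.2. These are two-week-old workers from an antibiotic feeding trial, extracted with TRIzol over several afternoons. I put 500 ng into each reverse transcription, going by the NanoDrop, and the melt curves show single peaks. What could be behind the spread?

My best bet is that 500 ng on the NanoDrop isn't the same amount of usable RNA in each tube. Phenol carried over from TRIzol inflates the reading, and head extracts also carry eye pigment, which can distort absorbance and inhibit the enzymes. Tight triplicates only show that the qPCR step is repeatable. Next I'd suspect degradation that differs between afternoons, and only then real regulation by the antibiotic.

Start by plotting actin Cq against RPS5 Cq, coloured by extraction day and then by treatment. If they move together, with their difference steady to about half a cycle, the cause is probably input or reverse transcription. Clustering by day points to extraction, while a shift with treatment suggests biology, provided treatments weren't extracted on separate days.

Then take three early and three late samples. Look for an absorbance peak shifted towards 270 nm or a 260/230 below about 1.8, remeasure with a Qubit RNA assay, and run a tenfold cDNA dilution. A shift well short of 3.3 cycles means PCR inhibition. Include no-RT controls, since genomic DNA also inflates the reading, and check integrity on a gel or Bioanalyzer. Bee 28S rRNA splits on heating, so one main band is normal, whereas a smear means degradation.

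For dirty RNA, use a column cleanup with DNase, requantify, and reverse transcribe everything with one master mix, diluting the cDNA 1:10. Degraded samples need replacing from spare bees. Keep those heads on dry ice until homogenisation, add a second chloroform extraction and 75% ethanol wash, and mix treatments within each batch.

If the spread survives cleanup or follows treatment, test RPL32, GAPDH and EF1-alpha, and use the geometric mean of the best two or three by NormFinder. The heads themselves may also differ: by two weeks, even in cages, some workers are forager-like, with shrunken hypopharyngeal glands. That may or may not shift your references, so plot them against the gland transcript mrjp1 and, if it splits the bees into two groups, check their balance across cages and treatments. But if your current pair track each other, the RNA is intact and there's no inhibition or shift with treatment or gland state, normalisation is doing its job and your data are probably usable.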